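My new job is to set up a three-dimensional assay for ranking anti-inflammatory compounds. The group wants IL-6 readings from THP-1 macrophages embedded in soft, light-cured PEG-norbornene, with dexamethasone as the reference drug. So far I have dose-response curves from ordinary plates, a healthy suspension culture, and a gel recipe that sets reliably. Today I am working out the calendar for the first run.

The usual route would be to make macrophages in flasks and embed them, but they can die under curing conditions that monocytes tolerate, possibly from radical damage. I could end up testing drugs on a few survivors, however healthy the harvest looked. So I will cast untreated monocytes, give the gels 200 nM PMA for 72 hours, and wash at least twice before dosing. Experience differs between labs, so I will first count live and dead cells on days 1, 3, and 7 and confirm CD11b and CD68 expression.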